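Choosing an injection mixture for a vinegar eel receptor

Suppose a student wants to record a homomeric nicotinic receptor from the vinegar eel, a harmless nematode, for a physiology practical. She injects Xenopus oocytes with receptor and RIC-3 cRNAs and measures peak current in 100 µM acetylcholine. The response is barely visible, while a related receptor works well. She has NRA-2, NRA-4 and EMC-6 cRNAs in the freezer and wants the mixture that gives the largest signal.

Peak current is I = N × p × i, where N counts surface receptors, p is their open probability and i is the single-channel current. Assembly helpers act mainly on N.

Write N as S × f, the number of receptors' worth of subunit synthesized times the fraction assembled and delivered. One helper may raise f. A second may lower S by competing for translation, or lower f by unbalancing the assembly machinery.

It follows that I(A+B) can be smaller than both I(A) and I(B). A zero from injecting everything therefore sets no upper limit on what either helper does alone.

Each term must be measured. To receptor plus RIC-3, add nothing, NRA-2, NRA-4 or EMC-6, splitting even the NRA partners. Use 12.5 ng of each cRNA in 50 nL, and compare 12 to 15 oocytes per condition on the same days through at least day three.

Confirm the best helper, A, in another batch. Retain B only if I(A+B) > I(A), and try pairs if every single fails. The cause of suppression is unsettled, so also test A with an unrelated cRNA replacing B. An equal drop points to RNA load.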